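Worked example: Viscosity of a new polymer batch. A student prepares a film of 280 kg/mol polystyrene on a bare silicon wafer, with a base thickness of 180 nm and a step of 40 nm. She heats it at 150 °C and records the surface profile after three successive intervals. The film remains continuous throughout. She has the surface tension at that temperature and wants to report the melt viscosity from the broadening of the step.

A hasty correction for wall slip would make this viscosity about six times too high. Such a correction is needed when polystyrene levels on smooth amorphous fluoropolymer. There, chains above roughly 100 kg/mol have a slip length b near 300–350 nm, on the scale of monomer size times monomers between entanglements. Flow then speeds up by about 1 + 3b/h₀, where h₀ is the base plus half the step.

The student's long chains and 200 nm value of h₀ resemble that case, but her film lies on bare silicon. Slip is negligible on this surface during levelling, which is why it serves as the reference for coated wafers. The ordinary analysis with b = 0 is right.

She should fix the measured thicknesses and fit a numerical solution of

∂h/∂t = −(v/3) ∂/∂x(h³ ∂³h/∂x³),

leaving only v free. Dividing the surface tension by v gives the viscosity. As usual, she should check that the three profiles overlap when plotted against x/t^(1/4) and return consistent values of v. She can then report the result without correction or an additional reference sample.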